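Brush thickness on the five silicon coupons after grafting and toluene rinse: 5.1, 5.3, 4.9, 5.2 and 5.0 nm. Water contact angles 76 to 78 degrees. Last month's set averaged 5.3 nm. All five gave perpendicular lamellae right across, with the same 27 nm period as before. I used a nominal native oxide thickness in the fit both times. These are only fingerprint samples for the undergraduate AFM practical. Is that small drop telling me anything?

No, nothing you need to act on. Your five coupons average 5.1 nm, so the drop is 0.2 nm, which is smaller than the 0.4 nm spread within this set. It is also within what your nominal oxide value could explain. Native oxide can differ by a few tenths of a nanometer with the wafer and the cleaning, and ellipsometry can barely distinguish it from polymer at these thicknesses, so any difference goes almost directly into the fitted brush thickness.

The results that matter are all good. The contact angles are consistent and typical of a neutral PS/PMMA brush, and perpendicular lamellae right across all five coupons show that it is doing its job. Use them for the practical and keep the recipe as it is.

If you ever want a tighter comparison, measure a bare coupon from the same wafer after the same clean and use that oxide thickness in the fit. I would only investigate if the brush kept thinning over several batches, heading below about 4 nm, or if featureless patches appeared among the fingerprints.

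For the practical, a 1 to 2 µm tapping-mode scan at 512 pixels will show the pattern well, usually best in phase, and gives a clear FFT ring for measuring the 27 nm period. Keep one coupon back as a reference, so you can quickly tell a blunt tip from a scratched or dirty sample.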